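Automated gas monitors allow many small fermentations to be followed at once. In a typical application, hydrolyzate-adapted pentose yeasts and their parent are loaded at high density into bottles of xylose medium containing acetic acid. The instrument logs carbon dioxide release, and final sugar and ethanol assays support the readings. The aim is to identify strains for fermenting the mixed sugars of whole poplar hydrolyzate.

Give each strain two sets of bottles, one inoculated from glucose and one from xylose, harvesting both before their sugar runs out. Xylose starters alone give tidy traces but bypass the glucose-to-xylose transition, which adaptation may have improved. Divide cumulative gas by mean biomass and time over a common window from loading, ending before xylose depletion. Disable automatic lag subtraction, because the delay is part of the trait. Compare each set with the parent separately. Rankings may reverse, although evidence is sparse. If yours do, favor the glucose-grown order for whole hydrolyzate.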